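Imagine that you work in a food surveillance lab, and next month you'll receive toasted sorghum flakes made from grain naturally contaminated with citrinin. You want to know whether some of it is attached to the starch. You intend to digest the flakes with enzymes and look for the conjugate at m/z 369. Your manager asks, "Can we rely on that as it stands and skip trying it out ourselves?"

The answer is no. The approach detects that conjugate in biscuits from spiked wheat dough, but it hasn't been established for food that arrives already contaminated.

So how do you try it out? Don't reach for methyl glucoside as an easy positive control. Heat it dry with citrinin and you lose more citrinin while getting, at best, traces of recognizable conjugates. Dry 200 µg citrinin onto 100 mg starch, give it an hour at 140 °C, and digest with heat-stable α-amylase for half an hour at 95 °C. Next to it, digest heated starch spiked equally at the last moment, because hot digestion might make conjugates too. You want m/z 369.154 and 531.207 mainly in the first tube. Notice that those masses allow for losing both water and carbon dioxide.

Then turn to sorghum. Toast some spiked meal, digest it with amylase followed by amyloglucosidase, and see whether a triple quadrupole finds 369. Tell your manager that you'll run this alongside a few of the real samples before committing to the survey.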